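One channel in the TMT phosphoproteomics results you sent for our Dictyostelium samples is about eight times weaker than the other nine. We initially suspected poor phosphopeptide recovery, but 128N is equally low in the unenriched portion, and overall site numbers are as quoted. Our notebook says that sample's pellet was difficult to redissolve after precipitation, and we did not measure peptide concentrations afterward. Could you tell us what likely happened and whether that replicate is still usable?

Most likely, much of that pellet never redissolved, so less peptide went into the 128N labeling reaction. The equal deficit in the unenriched portion places the problem before enrichment, and site numbers held up because identifications draw on all ten channels together. I would provisionally exclude this replicate, although it may be recoverable.

The other plausible cause is poor labeling, from degraded reagent, low pH or residual amines, with a pipetting error at pooling less likely. If any of that sample remains from before labeling, a peptide assay is the quickest check. A low concentration supports pellet loss, while a normal one points to labeling or pooling. Any unpooled labeled material can also be run alone to check labeling efficiency.

To decide whether it is usable, we should normalize the channels using the unenriched data and compare 128N with its replicates, starting with strong signals. If it clusters with them, with similar scatter and few missing values, it can be kept for well-measured sites, ideally with less statistical weight. If particular protein groups, such as membrane proteins, are depleted, the loss was selective and the sample should be dropped. Scaling up eightfold cannot correct that bias or restore precision. Isotope impurity correction also matters, because a few percent of spillover from 127N and 129N is substantial in such a weak channel.

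If you have three replicates in that condition without it, I would use the other nine channels for the main analysis and check whether including it changes any conclusions. If dropping it leaves only two, treat that comparison as exploratory, or prepare a replacement to run in a small plex alongside retained samples from both conditions.

Next time, air-dry pellets only briefly and sonicate them in 8 M urea at room temperature, diluting before digestion. Then measure peptide concentrations, label equal amounts, and run a small test mix before pooling everything.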